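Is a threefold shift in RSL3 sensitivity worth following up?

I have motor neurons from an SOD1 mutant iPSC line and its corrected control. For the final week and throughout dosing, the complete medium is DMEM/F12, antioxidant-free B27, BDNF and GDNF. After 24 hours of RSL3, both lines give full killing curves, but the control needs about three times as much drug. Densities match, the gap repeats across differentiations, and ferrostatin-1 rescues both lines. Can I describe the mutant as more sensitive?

Best answer: Yes, under the conditions you tested.

Before trusting an RSL3 curve, I look for β-mercaptoethanol, which many motor neuron recipes include at around 0.1 mM. It can keep sensitive cells alive even with antioxidant-free B27, although RSL3 inhibits GPX4 downstream of cysteine supply. Labs disagree about this effect, so anyone using the additive should check by dosing with and without it.

Your complete recipe contains no such supplement, and a week in that medium makes carryover from earlier stages negligible. You have nothing to remove and no reason to add another medium condition.

Go ahead with the ordinary analysis. Subtract the cell-free blank from all readings, divide each treated value by that line's vehicle value, and fit an EC50 for each line in each differentiation. Report the control-to-mutant ratio with a confidence interval, counting differentiations as your replicates. The ferrostatin-1 rescue supports ferroptosis as the cause of death, and a reproducible threefold difference is worth pursuing.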